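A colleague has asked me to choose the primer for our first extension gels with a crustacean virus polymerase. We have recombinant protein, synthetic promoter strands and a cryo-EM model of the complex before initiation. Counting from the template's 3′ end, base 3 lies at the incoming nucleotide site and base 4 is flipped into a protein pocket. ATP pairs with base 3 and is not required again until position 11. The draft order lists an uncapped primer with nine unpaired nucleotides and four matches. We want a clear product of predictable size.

In assays with only a few primer-template pairs, band strength depends on which bases the protein leaves accessible. A pairing energy calculation would favour four matches, but it knows nothing about the pocket holding base 4. The draft primer would reach beyond the incoming nucleotide site, +1, and might seat badly. It could give some product without ATP and none with it, probably because ATP wins the place opposite base 3.

I will therefore start with three matches, making a 12-mer that ends opposite the +1 base. I will also order the 13-mer from the draft. I am extrapolating from sparse, qualitative evidence, with no direct measurement of competition, so I want to see the two side by side.

Each gets an ATP-free mix that permits extension, then that mix with ATP, and finally the full set of NTPs if any is still missing. I will accept a primer only if its band moves upward and product persists in the full set. Should ATP wipe out the product, my response will be to shorten the overlap.

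I need two controls, both read with a radioactive NTP. One omits primer. I will not be surprised if it is empty, because ATP could occupy the site without the enzyme being able to initiate unaided. The other uses a dinucleotide complementary to template bases 1 and 2. If that extends while my primers fail, the protein is active and the fault lies in priming.

For size, I add the primer length to the last position copied and subtract the overlap. Leaving out ATP alone should stop synthesis after position 10, giving 12 + 10 − 3 = 19 nucleotides, perhaps with a misincorporation band around 21. If we later join the promoter strands into one template, complete reactions may show two long products roughly ten nucleotides apart, possibly depending on whether the enzyme reads through its bound 5′ hook.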